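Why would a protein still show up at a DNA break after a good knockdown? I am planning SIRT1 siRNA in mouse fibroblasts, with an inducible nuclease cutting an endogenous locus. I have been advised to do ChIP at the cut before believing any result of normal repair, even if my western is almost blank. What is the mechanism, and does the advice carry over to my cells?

The cause is unknown, but the observation is clear. At a single engineered break in a human breast cancer line, a strong SIRT1 knockdown can leave substantial ChIP signal, with recruitment merely lowered or postponed.

There are several candidate explanations. One site may need so few molecules that the remaining pool supplies it. The signal could come from a minority of poorly transfected cells. Or the antibody could recognize something else at the break, which would make an effective knockdown look inadequate. Leftover signal therefore does not prove that SIRT1 is required. Under any of these explanations, though, looking at the break keeps you from claiming an absence you have not shown.

Mouse cells and endogenous loci lie outside the established case, so treat depletion at your cut as a quantity to measure. Use these doses and times as starting points.

1. Give 25 nM SIRT1 or non-target siRNA daily for three days.
2. On the fourth day, turn on the nuclease for 4 hours, using 1 µg/ml tetracycline if that is your inducer.
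3. Take uninduced cells, plus cells at 0, 4, 16, 24 and 48 hours after washout. Keep the late samples, since delayed recruitment looks like successful depletion early on.
4. Treat with 0.5 mM disuccinimidyl glutarate for 30 minutes and then 1% formaldehyde for 10 minutes, both at room temperature.
5. Sonicate, and check a portion for SIRT1 and acetyl-p53 with antibodies that recognize the mouse proteins.
6. From the remainder, run ChIP for SIRT1 and its substrate mark H4K16ac near the cut. Normalize to input and set both beside repair at each time.

Believe normal repair, to the sensitivity of your assay, once non-target cells recruit clearly and knockdown cells show no recruitment across the series. Should recruitment persist, report the requirement as unresolved and try a knockout or degron in your fibroblasts first, repeating both ChIP measurements.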